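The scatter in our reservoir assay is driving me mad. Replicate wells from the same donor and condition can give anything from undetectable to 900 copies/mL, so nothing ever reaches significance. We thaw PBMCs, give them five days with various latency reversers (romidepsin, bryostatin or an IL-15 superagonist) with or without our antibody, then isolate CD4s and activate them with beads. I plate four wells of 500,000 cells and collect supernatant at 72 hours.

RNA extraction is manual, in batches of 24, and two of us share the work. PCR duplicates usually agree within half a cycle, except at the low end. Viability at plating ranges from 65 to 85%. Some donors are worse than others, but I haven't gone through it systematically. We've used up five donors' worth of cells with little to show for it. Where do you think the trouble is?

My best bet is that you're sampling too few inducible cells per well. At one to a few virus-producing cells per million CD4s, a well of 500,000 often contains none or one, and their output varies enormously. At two per million, about 37% of wells would be empty even with perfect technique. Your PCR duplicates suggest amplification is fine.

I'd tackle things in this order:

1. Put more cells into fewer conditions. Choose one latency reverser, with and without antibody, plus vehicle, and aim for 12 wells of a million CD4s each. That may require leukapheresis material. Score the fraction of positive wells as well as total RNA output.
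2. Even out cell health. Viability of 65% can compromise restimulation, and five days of romidepsin is toxic. Rest cells overnight after thawing, pulse romidepsin at about 20 to 40 nM for four hours, and plate equal viable numbers after dead cell removal. Check CD25 after stimulation, and include antiretrovirals if you don't already, since viral spread magnifies differences.
3. Control the extraction. Add an internal RNA control to the lysis buffer, and balance conditions across batches and operators.

Before spending another donor, pool leftover positive supernatants and each extract four aliquots. If those agree within about twofold, the large scatter arises in culture. Also re-extract a few high and negative wells, which should keep their ranking, and plot your existing results by donor, viability, operator and batch. Sampling noise should give the most negatives in donors with the lowest output, whereas handling problems should follow a batch or person.

For analysis, use one value per donor per condition and compare within donors, keeping the negative wells in. With five donors, a two-sided paired Wilcoxon test cannot reach 0.05, so plan on eight to ten, ideally prescreened for measurable induction. Your existing data can help refine that number. If you choose bryostatin, check it against vehicle in each donor, since PKC agonist pretreatment alone may lower restimulated RNA and leave a negative antibody result inconclusive.

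If you can't get enough cells, switch to a limiting dilution assay for cell-associated RNA, such as TILDA.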